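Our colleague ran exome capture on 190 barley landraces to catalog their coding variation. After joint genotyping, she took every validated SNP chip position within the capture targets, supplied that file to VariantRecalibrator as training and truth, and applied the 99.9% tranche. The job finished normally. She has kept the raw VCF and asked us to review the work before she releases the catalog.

The chip positions went into the model without anyone looking at their annotations in the capture data. Validation established that they are polymorphic, but baits also pull down paralogs, and coverage at target edges can favor one strand. Some valid markers will be badly measured here.

These markers teach the model that artifacts look normal. They also drag down the threshold, because her tranche must keep 999 of every 1,000 truth sites. Supplying extra good training sites would leave that obligation intact.

We recommend a rerun. She should pull the chip sites from her raw VCF and drop records with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these limits against her distributions and counting what remains. That subset becomes both training and truth, while the input stays unfiltered. DP should stay out of the model because capture depth varies so widely.

The benefit for capture data is not well established. She can check whether SNPs passed only by her first run blur the population clusters seen in reliable, high-coverage calls.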